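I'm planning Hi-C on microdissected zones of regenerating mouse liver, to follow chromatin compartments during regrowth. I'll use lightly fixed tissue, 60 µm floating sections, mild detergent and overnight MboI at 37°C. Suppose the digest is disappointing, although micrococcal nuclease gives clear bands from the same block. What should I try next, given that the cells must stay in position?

Keeping cells in position also keeps everything that surrounds them, and a reagent has to get past all of it. When the route is obstructed, a perfectly susceptible target seems unresponsive. A dye used to exclude dead Halobacterium from PCR counts misses some of them, probably in part because their protein shell hinders entry, and breaking up the shell helps.

In your case the likely obstruction is crosslinked liver. You would lose contacts, and might wrongly blame the enzyme lot or regeneration itself. The nuclease bands don't demonstrate access for MboI, which is larger and may move through tissue less easily.

Try thinner sections first, because MboI cuts liver poorly beyond about 10 µm. Fix small blocks in 1% paraformaldehyde for 4 h at 17°C, then cut at 8–10 µm in ice-cold PBS. They are sturdier than you'd expect. After lysis, give them 1.2% SDS for 1 h at 65°C and 1% Triton X-100 for 15 min at 37°C. Repeat the overnight MboI digest beside a thick section, and look for a shorter smear from the thin ones.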